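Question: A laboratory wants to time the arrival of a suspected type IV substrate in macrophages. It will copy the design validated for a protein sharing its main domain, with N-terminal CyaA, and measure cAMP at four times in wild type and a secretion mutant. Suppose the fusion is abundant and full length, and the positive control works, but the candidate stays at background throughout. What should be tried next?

Model answer: Poor expression is the obvious suspect, but the abundant, intact fusion excludes it. What remains untested is the assumption that a label harmless in one context is harmless in another. Added bulk changes which contacts a protein can make, with consequences that depend on the carrier and its surroundings. In fission yeast, a fluorescent tag on a wall-building enzyme leaves normal cells dividing centrally, yet partly corrects a mutant's misplaced division, so its apparent neutrality doesn't carry over.

Here the borrowed reassurance comes from the related protein, and the likely error is lost function. CyaA might cover a signal, or disturb folding or chaperone binding. Every time point would share that defect, and the laboratory could abandon a real substrate. More replicates would only repeat the error.

The next step is to move the reporter. Type IV signals are typically C-terminal, yet some substrates are delivered efficiently only with CyaA at that end, and proteins with a common domain can have opposite preferences. Record the first result as inconclusive. Build candidate–CyaA with the same promoter and backbone, removing the candidate's stop codon. Confirm expression and test both orientations in both strains. If either reproducibly exceeds background and falls in the mutant, use it for the time course.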